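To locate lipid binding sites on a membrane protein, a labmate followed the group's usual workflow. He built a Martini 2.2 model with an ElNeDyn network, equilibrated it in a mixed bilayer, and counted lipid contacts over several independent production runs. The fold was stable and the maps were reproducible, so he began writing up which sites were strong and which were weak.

His checks cannot detect a core-facing side chain that has rotated into the membrane, which can change binding in every run while the backbone stays put. Before labeling sites, he should compare the orientations of bulky groove residues with the atomistic structure. Where one stays outward although experimental structures and atomistic simulations keep it inward, he should restart from the correct orientation, holding it with an internal distance or dihedral restraint through all of production. Other residues need nothing. How common such flips are is unknown, so he has to look.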